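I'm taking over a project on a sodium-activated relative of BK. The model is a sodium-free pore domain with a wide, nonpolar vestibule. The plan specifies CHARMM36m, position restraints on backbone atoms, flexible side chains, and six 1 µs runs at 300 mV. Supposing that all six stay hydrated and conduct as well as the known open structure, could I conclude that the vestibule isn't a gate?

I'd be ruling out a mechanism using a model that may be unable to perform it. An event's absence counts as evidence only if the event was free to occur, and agreement among repeats adds nothing when they all share the same prohibition.

The event here would be water withdrawing from the vestibule. In calcium-free BK that takes an inward shift of the pore-lining helices, for which side-chain flexibility is no substitute. Whether this relative does the same is unknown to me. If it does, my currents would be too high, and I'd send everyone off to study the filter for a bad reason. All I could claim is that the starting geometry conducts while held there.

Since a closed channel can pass for an open one under backbone restraints, the larger claim needs runs without them. I'll end the restraints after about 50 ns, relax both structures for 200 ns or more at zero voltage, and wait for steady water counts, helix separations and side-chain orientations. Then I'll do the six runs free, in 1 M KCl. If an intact, slightly compacted pore reproducibly loses both water and current relative to the control, with no lipid entry, I'll report that relaxed conformation as non-conducting, separately from the starting model.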